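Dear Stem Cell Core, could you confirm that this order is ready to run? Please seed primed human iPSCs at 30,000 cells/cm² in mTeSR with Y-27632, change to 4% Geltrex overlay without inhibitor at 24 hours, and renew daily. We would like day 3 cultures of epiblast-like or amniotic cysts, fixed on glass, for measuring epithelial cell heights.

Thank you for the details. Whenever an order includes a day's rest before differentiation starts, we check it against the intended product, because the hour at which stem cells meet a stimulus can alter their fate. In this culture, for unknown reasons, germ cell-like cells appear after an overlay at about 2 hours and are missing after one at 24 hours. People who want them need that early overlay, with the ROCK inhibitor kept in until the next day.

The delay is only a loss, however, if germ cell-like cells are wanted. You are asking for epiblast-like or amniotic cysts, and those are just what the later overlay makes. We will run the order as written, adding the Geltrex as we withdraw Y-27632 at 24 hours.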